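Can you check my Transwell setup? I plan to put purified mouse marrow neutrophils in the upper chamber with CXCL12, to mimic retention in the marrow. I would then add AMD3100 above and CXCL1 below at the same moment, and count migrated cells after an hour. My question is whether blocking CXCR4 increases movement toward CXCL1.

Most people would add both at once, and here that is right. Co-injecting them rapidly kills marrow-reconstituted C57BL/6 mice, although the evidence across labs is uneven, so animal work warrants giving AMD3100 20 minutes earlier and checking that schedule in a small, closely monitored group. You are treating isolated cells, so no animal is at risk. Run vehicle, each agent alone and the pair in replicate wells, keeping CXCL12 constant. Check viability as usual and report migration as a percentage of input. Go ahead and add them together.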